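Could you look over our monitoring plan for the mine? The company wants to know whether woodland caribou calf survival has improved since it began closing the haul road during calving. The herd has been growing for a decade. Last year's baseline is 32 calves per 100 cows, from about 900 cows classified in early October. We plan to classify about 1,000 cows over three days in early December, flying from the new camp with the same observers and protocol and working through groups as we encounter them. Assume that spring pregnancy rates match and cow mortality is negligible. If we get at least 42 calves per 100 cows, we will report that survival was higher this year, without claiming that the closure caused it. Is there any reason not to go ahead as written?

Could a rise from 32 to 42 be sampling noise? Treating calves as roughly binomial among cows, I get a standard error for the difference of √(0.32 × 0.68/900 + 0.42 × 0.58/1,000) ≈ 0.022, or 2.2 calves per 100 cows. Grouping will widen that, but even if it doubled, chance would be an unlikely explanation.

Could births or the denominator explain it? Matching pregnancy rates and negligible cow mortality largely remove those concerns. A decade of growth gives me no reason to expect an abrupt change in age structure, and keeping the observers and protocol limits differences in classification.

Doesn't counting two months later simply make the test conservative? For the true herd ratio, yes. Calves can only be lost between October and December, so a higher December ratio would imply better survival, although a real improvement could be missed.

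But will the animals encountered represent the herd equally well in both months? This is the assumption I cannot support. Early October is the rut, when cows with and without calves are relatively well mixed. By December, those groups have broken up and animals are moving onto winter range, where cows with calves may use different places or group sizes. Flying from a new camp and taking groups as they come could fill the quota in a calf-rich part of the range.

Could that bias be large enough? As an illustration, if two equal halves of the herd had 42 and 22 calves per 100 cows, the overall ratio would remain (42 + 22)/2 = 32, yet surveying only the first would meet your threshold. I do not know that this herd segregates that way, but neither a large sample nor identical observers would protect you if it does.

Would spreading the December flights across the range fix it? That would help, but it would require a new sampling design and still compare calves of different ages.

So what would I do? I would move the survey to early October and match last year's geographic coverage, regardless of the camp's location. I am fairly confident that 42 or more would then reflect higher survival to autumn.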